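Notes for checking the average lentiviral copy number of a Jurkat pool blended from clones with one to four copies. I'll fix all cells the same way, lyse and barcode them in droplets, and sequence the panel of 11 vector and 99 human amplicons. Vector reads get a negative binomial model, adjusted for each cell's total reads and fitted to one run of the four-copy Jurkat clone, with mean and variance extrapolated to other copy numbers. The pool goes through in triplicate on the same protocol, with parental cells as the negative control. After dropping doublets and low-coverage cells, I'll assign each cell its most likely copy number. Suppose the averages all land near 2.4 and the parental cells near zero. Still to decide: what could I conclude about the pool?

Let's start with the ruler we're using. Every call depends on one run of the four-copy clone, so any error in that run is shared by all three replicates. The parental cells can't expose it, since zero stays zero on any scale.

How far off would it need to be? We round to integers, so the center of the four-copy population crosses a boundary at roughly a 12% shift, and the one-copy population at roughly 50%. Smaller shifts move only the tails, so a 5% error would change our average by around 0.1. A reference with different ploidy or fixation could do real damage, but here we have the same Jurkat background, panel and protocol, with depth adjusted per cell. We also average over 11 vector and 99 human amplicons. A large shift is unlikely.

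We might also wonder about extrapolating downward, since vector reads contribute to total reads. Assuming equal amplification and roughly two copies per human target, vector makes up about 18% of reads at four copies and 5% at one. Linear scaling would then read one, two and three copies as roughly 1.15, 2.2 and 3.15. These still round correctly, leaving at most a modest upward bias from the tails.

So we can conclude that the pool averages about 2.4 vector copies per cell, reproducibly and with negligible background. A rough allowance of a tenth or two for calibration is sensible, and individual three-versus-four calls will be less certain than the average.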